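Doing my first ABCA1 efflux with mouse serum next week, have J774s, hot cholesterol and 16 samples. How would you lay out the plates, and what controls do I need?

I'd use four 48-well plates, with every serum tested at least in triplicate both with and without cAMP. Give each of the eight columns one condition, with three stimulated and three unstimulated wells. Each plate then holds four samples and four controls: no acceptor for background, apoA-I at 10 to 20 µg/mL to prove ABCA1 induction, pooled mouse serum to compare plates, and time-zero cells to check labelling. Spread your experimental groups across the plates and vary the column order. If your cells lift easily, 24-well plates are more forgiving, but you'll need more plates and serum.

Seed about 150,000 cells per well, then label for 24 hours with 1 to 2 µCi/mL tritiated cholesterol in 1% FBS. Wash and incubate for 16 to 18 hours in 0.2% BSA medium, with or without 0.3 mM 8-CPT-cAMP. Many people include an ACAT inhibitor throughout to keep the label unesterified. Wash gently, then add 250 µL of serum-free medium containing acceptor for four hours.

I'd use apoB-depleted serum at the equivalent of 1 to 2% original serum, so 50 µL per mouse is enough for triplicates. To deplete it, mix 100 parts serum with 40 parts 20% PEG 6000, leave for 20 minutes, and spin at about 10,000 g for 30 minutes at 4°C. Allow for the dilution, since 2.8% supernatant equals 2% serum. Use whole serum instead if you want all the lipoproteins to contribute.

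Spin or filter the collected medium, because floating cells count as efflux, and lyse the monolayers in 0.1 M NaOH. Calculate volume-corrected medium counts as a percentage of medium plus cell counts, subtract the matching no-acceptor value, and take stimulated minus unstimulated as ABCA1-dependent efflux. Report both totals too, keep negative differences when averaging, and compare groups with mice as the replicates.

Run one pilot plate first with apoA-I and your pool at 0.5, 1 and 2%, and choose a dose below the plateau. Expect severalfold stimulation with apoA-I, but plan for only about one percentage point with depleted mouse serum, which drives efflux mostly by other routes. Your sera may differ, so compare the pilot's difference with its standard error, sqrt(s1²/n1 + s2²/n2), using each condition's standard deviation and well count. If the error approaches half the difference, use more wells, allowing extra plates and serum.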